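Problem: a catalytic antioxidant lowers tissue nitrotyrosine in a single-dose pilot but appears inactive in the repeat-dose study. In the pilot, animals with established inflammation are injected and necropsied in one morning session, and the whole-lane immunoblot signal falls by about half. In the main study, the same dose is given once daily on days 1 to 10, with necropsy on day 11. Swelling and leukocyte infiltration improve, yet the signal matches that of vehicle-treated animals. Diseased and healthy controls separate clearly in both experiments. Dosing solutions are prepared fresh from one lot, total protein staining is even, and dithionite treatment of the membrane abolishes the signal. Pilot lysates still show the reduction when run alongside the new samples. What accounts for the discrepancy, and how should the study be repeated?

The likeliest explanation is the interval between the last dose and necropsy. Pilot tissue was collected within hours of injection, whereas the main study was sampled about a day later. If the drug clears and nitrated proteins turn over quickly, continuing inflammation restores the signal by then, while swelling and infiltration reflect cumulative benefit. The controls argue strongly against a blot or formulation problem.

I would repeat it as follows:

- Dose for ten days, then give a final dose on day 11 and collect at the pilot's interval. Include a group collected 24 hours after its last dose, which is the decisive comparison, and ideally one at 6 to 8 hours.
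- Use time-matched vehicle groups, healthy controls and a single-dose arm in equally advanced disease.
- Stagger injections so that every animal has the intended interval, and save plasma and tissue for drug levels.

Suppression early but not at 24 hours confirms a transient effect. If continuous suppression matters, try twice-daily dosing or a minipump.

If only the single-dose arm responds, check whether exposure falls with repeated dosing. If neither responds, later disease may contain long-lived nitrated proteins, so sample earlier in the course and confirm by LC-MS/MS.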